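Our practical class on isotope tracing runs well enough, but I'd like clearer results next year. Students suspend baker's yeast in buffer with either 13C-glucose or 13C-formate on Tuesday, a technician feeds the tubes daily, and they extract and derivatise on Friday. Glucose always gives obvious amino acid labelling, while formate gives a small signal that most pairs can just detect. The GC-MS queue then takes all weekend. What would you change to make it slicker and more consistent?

I'd replace the three days in buffer with a short labelling in actively growing yeast. Baker's yeast can't grow on formate alone and oxidises much of it to CO2, so it needs sugar and nitrogen to put much label into amino acids. On formate alone, label in free amino acids may also peak and fall before Friday despite feeding, probably because the cells starve and their own unlabelled carbon dilutes the pools. Pilot these starting conditions once before term:

1. Grow one overnight culture for the class in yeast nitrogen base with ammonium sulfate and glucose, without amino acids. Dilute it that morning, then hand out washed cells at an OD600 of about 1 to 2.
2. Use the same medium for both arms. Give one 1% uniformly labelled glucose, and the other 1% unlabelled glucose plus 10 mM 13C-formate. Add about 2 mM glycine to both, since it accepts formate's carbon to make serine.
3. Shake 5 mL in 50 mL tubes at 30 °C for about an hour, which removes the daily feeding. Compare 30, 60 and 120 minutes in the pilot and take the shortest clear result.
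4. Filter, rinse quickly and extract in hot 75% ethanol for three minutes. Dry the extracts together, then derivatise next session with MTBSTFA at 70 °C for an hour. Residual water is the usual cause of failed derivatisation.
5. Shorten the GC ramp and monitor just the isotope clusters of alanine, serine and glutamate, starting at m/z 260, 390 and 432. With a 20-minute cycle, 36 vials run overnight.
6. Include shared unlabelled controls and a correction spreadsheet. These derivatives have a large natural M+1 peak, which can hide modest formate labelling.

Students should see glucose label all three amino acids, while formate mainly gives serine M+1. Having them predict that contrast makes a good exercise.

If the formate signal is still weak, grow the cells in the labelled medium overnight from a small inoculum and hydrolyse the protein. That adds technician time but is very forgiving of student handling. Keep dried pilot extracts for any pair whose sample fails.

If you'd rather keep the buffer format, try extracting on Wednesday, at about 24 hours. The best timing for baker's yeast is uncertain, so first compare serine labelling at 2, 24 and 72 hours.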